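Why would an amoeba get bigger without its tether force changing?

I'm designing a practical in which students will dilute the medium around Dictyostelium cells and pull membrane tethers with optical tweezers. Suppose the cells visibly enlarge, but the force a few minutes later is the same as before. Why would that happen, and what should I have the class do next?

Swelling doesn't guarantee higher tether force. WAVE-deficient, neutrophil-like HL-60 cells roughly double in size by volume in half-strength medium, with no sustained force increase detectable at 3–15 minutes. Reports from different labs conflict, and Dictyostelium needs its own test.

The cause hasn't been established. Surface folds might open and provide area at nearly constant tension. Or the bilayer might tighten while its adhesion to the cortex weakens, with the two contributions to force cancelling. A flat trace can't choose between these ideas, and it doesn't exclude a brief early spike or a response by tension sensors.

Have students record volume and force on the same amoebae before dilution and repeatedly afterwards, holding supplements constant. One group should add undiluted medium as a sham, and another should apply a treatment known to change force.

If force rises clearly over sham after all, keep those conditions. If the positive control fails or the confidence interval is broad, improve the measurement. If the control succeeds and the interval excludes a meaningful increase, have them dilute further and retest intact cells.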